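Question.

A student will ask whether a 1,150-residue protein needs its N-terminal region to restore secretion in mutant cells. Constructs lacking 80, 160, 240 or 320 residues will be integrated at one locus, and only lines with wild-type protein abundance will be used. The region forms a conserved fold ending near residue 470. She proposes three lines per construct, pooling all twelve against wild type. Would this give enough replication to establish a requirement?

Model answer.

Unequal expression is the obvious concern, but the lines are matched for abundance.

What matters more is that all four deletions stop inside the same structure. Replication reduces random error but preserves any shared bias, and what a deletion leaves behind can govern the activity of everything else. In talin, for example, removing a real binding domain can increase partner binding, possibly by opening the protein, so the outcome doesn't simply measure what was lost.

Here every line retains residues 321 to 470, which might misfold or inhibit the rest without altering a blot. Twelve failures could give an impressive P value for a wrong conclusion, that a dispensable region is essential.

More replicates cannot fix this. Activity may come back when a truncation extends through the whole region, so the remainder needs its own test. She should add deletions ending near 475, 490 and 505, with three independent lines each and a null control. Rather than pooling constructs, she should plot secretion as a percentage of wild type against endpoint. Reproducible recovery would show that the region is dispensable in this assay. Failure of all the complete deletions, especially with evidence of folding, would support a requirement.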